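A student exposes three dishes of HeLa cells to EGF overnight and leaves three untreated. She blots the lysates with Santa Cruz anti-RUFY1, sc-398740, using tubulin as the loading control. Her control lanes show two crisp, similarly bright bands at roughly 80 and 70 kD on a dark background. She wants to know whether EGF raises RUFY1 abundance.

**1. RUFY1 has isoforms at both sizes. Should she add the bands?**

No, she should measure only the upper one. With this antibody in HeLa, the lower band survives RUFY1 knockdown and is non-specific. If it stays constant and supplies half the control sum, a real 60% rise would look like 30%.

**2. What should she calculate and report?**

She should box the 80 kD band, keeping the 70 kD band out of that box and the background box. Signal equals area × (band mean − background mean). She then divides by the tubulin signal, and divides each ratio by the untreated mean on the same blot. The result is the fold change in long-isoform RUFY1. She cannot call it total RUFY1, because the short isoform went unmeasured.

**3. How can she verify her choice of band?**

The supporting evidence is thin, so she should run control lysate beside a knockdown targeting all RUFY1 isoforms. Using identical boxes, she should see the upper signal fall steeply while the lower one remains.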